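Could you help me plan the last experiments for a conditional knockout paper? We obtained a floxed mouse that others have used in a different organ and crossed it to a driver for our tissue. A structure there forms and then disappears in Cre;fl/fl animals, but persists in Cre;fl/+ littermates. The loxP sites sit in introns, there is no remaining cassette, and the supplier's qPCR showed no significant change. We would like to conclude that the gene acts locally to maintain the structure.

Your priority is the homozygote without Cre. Even an allele with those credentials can act almost as a null, since insertions may disrupt intronic elements while leaving RNA detectable. Your comparison would then assign a constitutive defect to local deletion. Earlier work is most reassuring if homozygotes were normal in your tissue, at your stage and on your background.

1. Breed heterozygotes together without the driver. Expect 25% homozygotes, and examine embryos if weanlings fall short.
2. Score the structure in Cre-negative fl/fl and fl/+ mice alongside your current groups, all at one stage.
3. Before it disappears, detect RNA and protein on consecutive sections with a paralog-specific antibody. RNA without protein in Cre-negative homozygotes implicates the allele.
4. Survey those mice for null phenotypes elsewhere.

If their protein and anatomy are intact, map recombination with a reporter and claim that lineage. If they are intermediate, disclose this and claim only the worsening with Cre. If they lose the structure just as your mutants do, you have a constitutive hypomorph, and locating the requirement will take tissue-specific rescue or another allele.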